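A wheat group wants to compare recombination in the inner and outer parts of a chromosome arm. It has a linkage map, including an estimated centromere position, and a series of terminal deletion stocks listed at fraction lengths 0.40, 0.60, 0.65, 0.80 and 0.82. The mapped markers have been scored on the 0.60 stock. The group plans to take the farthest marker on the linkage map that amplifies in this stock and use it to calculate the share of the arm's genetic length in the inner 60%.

Question 1. What could make this estimate badly wrong?

Answer. The stock may retain a distal fragment that banding did not reveal. Because the calculation uses the farthest positive marker, even one marker on such a fragment could assign most of the arm's recombination to the inner region. Replicate extractions would agree with each other, and a single distal control would usually miss the fragment. Most stocks show no such piece, but this one has not been checked.

Question 2. How should the group decide which markers really are proximal?

Answer. It should verify the arm with euploid, nullisomic and telosomic controls, then score at least two independent stocks with more distal breaks, including 0.65. The whole series is preferable for the markers that define the boundary. Above all, a proximal call requires presence in the 0.60 stock and all the less deleted stocks. A distal call requires absence at 0.60 and a consistent series.

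Markers present at 0.60 but missing from less deleted stocks should be positioned from the other stocks. Isolated conflicts are retested, while a conflict shared by many markers indicates a rearrangement and receives a separate bin. Absence at 0.40 settles nothing, because it also fits a position between 0.40 and 0.60.

Question 3. How does the group get from those scores to its estimate?

Answer. It first reorders the stocks to minimize violations of nesting, since the listed order may be wrong, particularly for 0.80 and 0.82. It then checks placements against an assembly, using homoeologous positions as supporting evidence. The inner share is the distance in centimorgans from the centromere to the farthest verified proximal marker, divided by the arm's total genetic length. This is a lower bound, and repeating the calculation with the nearest verified distal marker gives an upper bound. The physical figure of 60% should itself be reported as provisional.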